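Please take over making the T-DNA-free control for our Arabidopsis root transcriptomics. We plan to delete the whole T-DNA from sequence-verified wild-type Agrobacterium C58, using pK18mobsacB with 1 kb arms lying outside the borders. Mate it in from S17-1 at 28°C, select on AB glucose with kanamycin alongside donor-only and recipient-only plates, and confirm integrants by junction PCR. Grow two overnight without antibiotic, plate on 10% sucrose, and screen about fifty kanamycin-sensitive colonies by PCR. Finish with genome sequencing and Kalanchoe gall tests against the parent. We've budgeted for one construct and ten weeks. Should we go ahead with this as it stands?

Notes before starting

I have one construct to work with, so I need to know that one deletion removes everything transferable. Octopine Ti plasmids have separate left and right T-DNAs, which would complicate the design, but C58 carries a nopaline plasmid with a single T-region of roughly 25 kb. Arms outside the borders remove both nicking sites along with the genes. The vir region lies elsewhere, so the roots should still encounter a bacterium that attaches and delivers effector proteins, as the control requires.

Could the deletion be hard to recover? The hormone and opine synthesis genes do their work in the plant, and the bacterium grows without them. Replication and partitioning functions stay intact. Resolution can restore wild type, and a long deletion may skew the ratio, but with equal 1 kb arms, two integrants and fifty sensitive colonies, even one deletion in ten would give me several candidates.

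Next I consider the selections. S17-1 needs proline, so AB glucose should exclude the donor, and the pK18 origin cannot replicate in Agrobacterium, so inheriting the marker requires integration. Background kanamycin resistance will show on the recipient-only plate, and junction PCR will reject it. C58 can use sucrose, but that does not generally prevent sacB counterselection. Colonies that escape by mutating sacB remain kanamycin resistant and drop out before my screen.

The misleading outcome would be losing the entire Ti plasmid, since that also gives a sucrose-resistant, kanamycin-sensitive strain that makes no galls. Kalanchoe alone could not tell the difference. However, pTiC58 is very stably maintained at 28°C, a PCR product across the deletion requires the plasmid to be present, and the planned sequencing will show whether vir and pAtC58 are intact.

Each failure I can identify is either unlikely in this strain or already caught by the protocol. About four weeks of genetics leaves six for galls, with sequencing running alongside. I am confident in the design, and I will go ahead as written.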